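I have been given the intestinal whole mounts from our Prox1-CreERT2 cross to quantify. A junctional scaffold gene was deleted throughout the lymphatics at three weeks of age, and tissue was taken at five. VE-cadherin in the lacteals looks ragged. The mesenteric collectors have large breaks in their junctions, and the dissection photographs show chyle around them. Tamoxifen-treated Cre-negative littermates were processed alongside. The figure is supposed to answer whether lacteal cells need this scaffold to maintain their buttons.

A lacteal's staining reflects both its own genes and the condition of the vessels it empties into. These lacteals lost the scaffold while their collectors were failing. Severe collector damage can disorder buttons even in untargeted capillaries within a couple of weeks, with no other insult. If I simply compare genotypes and declare a local requirement, I will be claiming something this cross cannot show.

First, I will map recombination with a reporter in gut and mesentery at our induction age. For each segment, I will note whether it is targeted and whether it drains into a damaged vessel. I will identify segments by blind ends, valves and position, since mutant collectors may gain LYVE1.

Next comes blinded scoring against matching littermate segments. Collector junctions get classed as linear, thick or reticular, jagged, or discontinuous, with fractions calculated per mouse. Buttons are normally discontinuous, so for lacteals I will compare length, spacing and orientation with control ranges.

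The experiment that matters most needs a driver that damages collectors and spares lacteals. Pdgfb-CreERT2 is a candidate, but it also targets blood vessels, and I must verify its intestinal pattern. If spared lacteals still turn ragged, our present result cannot establish a local role, although one could exist. If they stay normal despite equally severe collector damage, the indirect route becomes less likely. A positive claim would need sparse or capillary-restricted deletion with healthy collectors.

To check an indirect effect, I will confirm that abnormal lacteals in the new cross are unrecombined, sample earlier to see whether collectors deteriorate first, and test drainage with a fed fluorescent lipid.

The evidence for this effect is mainly images of juvenile ear skin, and flow is an unmeasured explanation, so I will not assume its size or timing in gut. For now, my legend will say that lacteal junctions are disorganized after pan-lymphatic deletion.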